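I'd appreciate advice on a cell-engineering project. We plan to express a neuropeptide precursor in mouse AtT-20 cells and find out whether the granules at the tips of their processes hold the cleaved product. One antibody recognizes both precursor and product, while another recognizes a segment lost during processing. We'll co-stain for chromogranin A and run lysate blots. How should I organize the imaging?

Build it around cells that make the precursor without detectably cleaving it. For the enzyme TRAP in fixed MDA-MB-231 cells, a total-protein antiserum marks vesicles that a precursor-specific antiserum misses, even with no cleaved form on the blot. That behavior isn't established for your peptide, but check for it before reading absent staining as processing.

1. Try a cleavage-site mutant or a processing-deficient line, and verify on a reducing blot that it contains precursor and no detectable product. Don't assume that an inhibitor achieves this.
2. Stain these cells and your experimental cells in one session with each antibody, using matched microscope settings.
3. Inspect the granules, and compare the antibodies' three-dimensional Pearson correlations with chromogranin A in each line.

If control granules stain brightly with both antibodies and the discrepancy appears only with cleavage, provisionally assign the discrepant granules to the product. If the control shares the discrepancy, or you can't obtain a readable one, report granules stained by the total-peptide antibody and leave their form open, even with plenty of product in the lysate.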